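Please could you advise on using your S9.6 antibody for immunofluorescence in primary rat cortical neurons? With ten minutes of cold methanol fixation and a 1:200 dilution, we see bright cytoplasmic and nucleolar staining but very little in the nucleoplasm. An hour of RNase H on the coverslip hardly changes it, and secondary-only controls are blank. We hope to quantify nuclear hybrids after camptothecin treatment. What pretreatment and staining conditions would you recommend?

Most of that signal is probably structured RNA, especially ribosomal RNA, because S9.6 also binds double-stranded RNA. I would remove this enzymatically, using these starting conditions:

1. Keep your methanol fixation, then rehydrate in PBS.
2. Digest with RNase T1 and RNase III for one hour at 37°C in a magnesium-containing buffer, starting at about 1:200 each and titrating. Avoid RNase A, which can degrade hybrids at low salt.
3. On matched coverslips, also include about 5 U of E. coli RNase H per 100 µl, extending both digestions to four hours if needed. Use RNase H buffer, since the enzyme needs magnesium.
4. Block in 3% nuclease-free BSA, then stain overnight at 4°C, comparing S9.6 at 1:200, 1:500 and 1:1,000. Include nucleolin and a neuronal marker.
5. Measure intensity within the DAPI mask, scoring nucleoli separately, across at least three independent cultures. Count only the RNase H-sensitive portion as hybrids.

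For camptothecin, try 10 µM for 5, 20 and 60 minutes against DMSO, as the increase can be transient.

If the remaining signal resists RNase H, check the enzyme on a synthetic hybrid. If it is active, the staining isn't a reliable measure in your neurons, and I would switch to purified, catalytically inactive GFP-RNase H1 for imaging or DRIP-qPCR for selected loci.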